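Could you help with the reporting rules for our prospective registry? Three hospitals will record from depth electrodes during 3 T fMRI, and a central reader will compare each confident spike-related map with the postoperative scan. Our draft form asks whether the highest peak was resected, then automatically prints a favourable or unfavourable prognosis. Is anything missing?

Add the question "Was any significant cluster resected?" and print "unfavourable" only when the answer is no. Signal loss around electrodes may demote the true focus, and people often do well after removal of a secondary cluster, so your draft would wrongly alarm many of them. Print "indeterminate" whenever the peak remains but some activation was removed, however distant that peak is. Even a resected peak is no guarantee of success. Because findings are sparse and inconsistent across laboratories, audit these groups separately at each hospital after a year's follow-up.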